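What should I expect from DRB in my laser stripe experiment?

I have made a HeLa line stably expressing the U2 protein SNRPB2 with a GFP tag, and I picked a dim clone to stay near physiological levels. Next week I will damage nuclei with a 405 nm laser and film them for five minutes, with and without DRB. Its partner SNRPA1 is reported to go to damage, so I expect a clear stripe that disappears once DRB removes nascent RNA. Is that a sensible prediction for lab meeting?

Best answer: I would lean the other way, toward a nearly flat untreated trace and a stripe that appears with DRB.

Until binding sites saturate, enrichment goes roughly as site abundance × affinity × free fraction. Your prediction considers only the sites. In a dim clone, most of the tagged protein may be busy splicing, leaving little that can move within minutes. DRB can release it, and overexpression can provide a surplus. SNRPA1 itself barely responds at low stable expression, but recruits after inhibition or at a few times that level.

Here is how to find out.

1. Look up the expression level behind the report you are relying on. Add transiently transfected cells about two to four times brighter than your clone, and record every nucleus's brightness before firing.
2. Treat separate dishes of the clone with vehicle, 50 μM DRB or 100 nM spliceostatin A for about an hour. A full day can deplete repair proteins such as RAD51.
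3. Take a baseline and start filming immediately after damage, since the stripe may be brief. Check that GFP alone is not recruited.
4. Subtract background and calculate R(t) = [track(t)/track(before)] / [nucleus(t)/nucleus(before)]. Values above one mean recruitment and values below one mean exclusion, provided they exceed the noise in undamaged regions.
5. If extra expression and both drugs bring out a stripe, photobleach undamaged nuclei. Release should speed recovery. If mobility rises but recruitment falls at comparable damage, your idea of transcription-dependent sites gains ground.

My prediction rests on one protein in one cell type, and partners need not agree. SF3A3, also in U2, leaves tracks, and does so more strongly with these drugs. Even if DRB gives you a stripe, that will not show that endogenous SNRPB2 normally accumulates there.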